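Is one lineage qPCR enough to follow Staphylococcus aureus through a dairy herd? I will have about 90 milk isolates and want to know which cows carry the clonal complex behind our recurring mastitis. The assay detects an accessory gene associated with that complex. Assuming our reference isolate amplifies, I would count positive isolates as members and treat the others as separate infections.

A negative alone does not establish a separate infection. Housekeeping genes define a complex, and your assay detects something else.

In a persistent meat-plant clone of Listeria monocytogenes CC9, near-identical isolates differ in carrying the qPCR target, and those without it test negative. Weak signals in simplex Listeria assays can also indicate the wrong complex. Whether your S. aureus marker behaves that way is unsettled by this, so assume neither stability nor variation.

You can sort the collection without making either assumption. Run your assay in duplicate and accept only clear positives. Set the cutoff locally, between the early signals expected from known members and any late signals from nonmembers, because a Listeria cutoff is not established for your assay. Pass negative and intermediate isolates through assays for the herd's other known complexes, which reduces the sequencing bill.

Confirm the species of the remainder, sequence them, and use multilocus sequence typing for the complex and whole-genome comparison for relatedness. Record a separate infection only when a clear positive or a genome places that cow's isolate elsewhere.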